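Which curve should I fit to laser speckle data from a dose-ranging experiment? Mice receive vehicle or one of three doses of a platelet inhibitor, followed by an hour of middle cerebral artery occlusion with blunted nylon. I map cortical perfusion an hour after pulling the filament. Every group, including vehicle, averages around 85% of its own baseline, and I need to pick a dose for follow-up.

Your vehicle group is already at 85%, which leaves little response for any curve or camera to capture. Uncoated nylon mostly stops obstructing once you pull it.

Give the inhibitor a thrombotic deficit to work on. Repeatedly dip each heat-blunted filament in fibrillar collagen at 1 mg/ml and let it air-dry, building up about 5 µg. Untreated reflow may fall by more than half. The approach is only lightly tested, so first image vehicle mice with size-matched coated and uncoated filaments. Once low perfusion persists, rerun your doses.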